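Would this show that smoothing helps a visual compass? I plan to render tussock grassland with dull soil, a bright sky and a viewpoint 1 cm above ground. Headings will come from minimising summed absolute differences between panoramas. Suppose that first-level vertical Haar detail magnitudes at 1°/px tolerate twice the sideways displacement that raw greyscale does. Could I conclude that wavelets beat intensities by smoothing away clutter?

Best answer: Look at what else your transform does to its input. It sends every featureless area to zero, a service that your control never receives. If such areas supply the largest mismatches in a total, removing them can improve performance regardless of which features are extracted.

Your featureless area is the sky. Its contrast with the plants probably drives raw matching to follow the nearest silhouettes, the least stable things in view. You would overestimate what wavelets contribute, and then explain the excess by a mechanism you hadn't tested.

To claim anything over intensities, you need to beat pixels with the sky set to zero. Mask it in both views, preserve everything else, and verify that sky and terrain now differ less. At 1°/px, this baseline can match edges and overtake wavelets, reversing your result.

Then run everything at 0.5, 1, 2 and 4°/px, comparing the displacement at which 10% of locations have errors above 22.5°. The evidence is thin, but it points away from smoothing. Expect wavelets to lead, if anywhere, at 0.5°/px, where distant plants give strong fine-scale coefficients, and to lose that lead as downsampling blurs them.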